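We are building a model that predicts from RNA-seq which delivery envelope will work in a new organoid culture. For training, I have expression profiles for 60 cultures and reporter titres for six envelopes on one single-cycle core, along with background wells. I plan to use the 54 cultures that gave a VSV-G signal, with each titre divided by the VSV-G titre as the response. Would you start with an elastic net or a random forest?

Fix the response first, or either model may learn what hinders VSV-G entry and credit it to your other envelopes. A culture can resist VSV-G yet admit another envelope efficiently, and those are especially useful training cases.

Restore any of the six excluded cultures in which any envelope reproducibly exceeds background, since that shows the core works. Leave wholly negative cultures unresolved. Model each envelope separately as log10(titre in the culture/titre of the same stock in a fixed susceptible reference), treating nondetections as upper bounds. Then start with a cross-validated elastic net that allows censored values.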